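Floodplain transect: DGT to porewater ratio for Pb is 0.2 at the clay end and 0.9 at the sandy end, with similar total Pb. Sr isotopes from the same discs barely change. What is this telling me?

Check the binding gel first. Getting Sr from the same discs suggests TK100, which releases protons as it binds cations. That can free sorbed Pb, especially in weakly buffered sand, so your 0.9 may be largely the sampler's doing. Deploy Chelex beside it at both ends, and trust Chelex if it reads clearly lower. Comparing pH at the sampler face with the bulk soil will test whether acid is the cause.

If the contrast holds with Chelex, the sand replaces dissolved Pb almost as fast as the sampler removes it, while the clay's 0.2 is not far above the roughly 0.1 expected from diffusion alone. That fits Pb sitting on readily exchangeable sites in the sand and being held tightly by oxides, clay and organic matter at the other end. Total Pb doesn't distinguish those forms.

Your clay porewater may also contain Pb that DGT barely sees. Fine colloids pass a 0.45 µm filter, and humic complexes diffuse slowly, so both lower the ratio without any change in desorption. Take this seriously, because clays often buffer metals better than sands. A less likely cause is clay paste that was too stiff for good contact, which usually gives scattered replicates.

The steady Sr isotopes suggest that labile Sr has a common source along the transect, probably river water or the same alluvium. They don't show that the Pb has one source, or say anything about its release rate. For that first question, measure Pb isotopes in any remaining eluate.

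To test for colloids, split fresh porewater from each end, filtering one part at 0.45 µm and ultrafiltering the other at 3 to 10 kDa, with a Pb standard to check membrane losses. Measure pH, Fe, Al and dissolved organic carbon too. If most of the clay Pb disappears on ultrafiltration, colloids or humics are inflating the denominator. If it stays, deploy Chelex for about 4, 24 and 72 h at a fixed temperature and comparable wetness. A steadily falling ratio points to a small labile pool being depleted, while a low, flat one points to slow release.

For comparing availability, use Chelex DGT concentrations themselves, since a high ratio can accompany very little Pb. If you can't do more work, report any TK100 ratios as upper bounds, with limited apparent resupply in the clay and the sand unresolved.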